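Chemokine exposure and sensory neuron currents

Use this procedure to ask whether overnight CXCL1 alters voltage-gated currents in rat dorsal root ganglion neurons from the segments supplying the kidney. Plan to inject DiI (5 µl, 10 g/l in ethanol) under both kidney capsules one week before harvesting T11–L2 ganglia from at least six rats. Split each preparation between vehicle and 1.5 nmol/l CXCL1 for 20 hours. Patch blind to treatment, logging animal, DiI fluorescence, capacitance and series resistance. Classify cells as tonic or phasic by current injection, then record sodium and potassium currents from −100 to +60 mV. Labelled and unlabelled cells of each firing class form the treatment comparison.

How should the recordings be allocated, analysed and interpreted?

What differs between my CXCL1 and vehicle cells besides the chemokine? Splitting each preparation matches the animal, surgery, ethanol exposure and time in culture, but it does not match the cells I happen to patch.

Labelled renal neurons might have different baseline currents from their unlabelled neighbours. To create a false treatment effect, though, they must also be unevenly represented between arms. As a rough illustration, a 30% baseline difference with a 20 percentage point imbalance shifts the mean by only about 6%. Comparing within firing class should already remove some of that difference, and because I log DiI, I can balance and adjust for it. Pooling also suits my question, which concerns neurons from these segments.

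Would series resistance error cancel? It would not do so exactly, because it grows with current: 5 nA through 1 MΩ of uncompensated resistance gives a 5 mV error. With similar access in both arms, this tends to compress a real amplitude difference and is unlikely to invent one. Compensation and a preset voltage error limit should contain it, although I would distrust gating shifts as small as the error.

I would go ahead as planned, interleaving coded vehicle and CXCL1 dishes from every rat at matched exposure times, with similar labelled proportions in each arm. I would compare peak inward sodium and sustained outward potassium current densities across voltage within each firing class, pooling labelled and unlabelled cells, with label as a covariate and cells nested within rat. I would also report tonic and phasic proportions and the overall effect, since class is assigned after treatment. A consistent difference would mean that overnight CXCL1 alters currents in cultured T11–L2 sensory neurons. A claim about renal afferents would rest on the labelled subset, and renal selectivity would need a treatment-by-label interaction.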